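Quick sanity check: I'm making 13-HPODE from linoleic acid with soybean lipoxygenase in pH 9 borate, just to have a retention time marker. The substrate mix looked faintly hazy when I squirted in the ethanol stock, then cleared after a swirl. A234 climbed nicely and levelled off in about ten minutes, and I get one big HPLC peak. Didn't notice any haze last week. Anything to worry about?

No, that sounds like a good preparation. A brief haze is normal when an ethanol stock hits buffer, because the fatty acid is locally concentrated before it disperses and ionises at pH 9. A slightly faster squirt or cooler buffer would explain the difference from last week. Soybean lipoxygenase gives predominantly 13(S)-HPODE under these conditions, so one big peak is what you should see.

If you want the yield, use an extinction coefficient of about 25,000 per molar per centimetre at 234 nm. Complete conversion of 100 µM substrate gives an absorbance of about 2.5, so dilute before reading.

To keep some, acidify to pH 3 to 4, extract promptly on C18 or into ethyl acetate, evaporate under nitrogen and redissolve straight away in ethanol. Small aliquots under nitrogen or argon should last months at minus 80°C.

It's worth reducing a portion with a little sodium borohydride or triphenylphosphine while you're there. That gives you a 13-HODE marker too, and lets you recognise the extra peak that may appear as the stock ages.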